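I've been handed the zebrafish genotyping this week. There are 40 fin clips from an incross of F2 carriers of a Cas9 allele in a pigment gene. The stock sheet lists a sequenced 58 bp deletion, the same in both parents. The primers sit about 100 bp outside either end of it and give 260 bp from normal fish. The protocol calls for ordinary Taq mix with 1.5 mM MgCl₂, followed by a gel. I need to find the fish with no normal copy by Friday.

What matters most is separating 260 bp from 202 bp cleanly, so I'll pour a 2.5% agarose gel and run it well down.

Does the PCR need tuning? It would if I were relying on a wild-type primer failing over a tiny indel. Taq can extend such mismatches at 1.5 mM MgCl₂, and I'd test both hotter annealing and roughly 0.8–1.0 mM magnesium. Results vary by lab, so anyone doing that should check with known mutants. But my primers flank the deletion. Both alleles should amplify, and length distinguishes them, so the existing protocol stands.

I'll lyse the clips and run the usual program, including wild-type DNA, a carrier parent and water. Then I'll load the products beside a 100 bp ladder. The parent must show both sizes, and water must be empty.

A lone 260 bp band means wild type, both sizes mean a carrier, and a lone 202 bp band means a homozygous mutant. I'll repeat any blank lanes and move the homozygotes, probably about ten, to their own tank.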